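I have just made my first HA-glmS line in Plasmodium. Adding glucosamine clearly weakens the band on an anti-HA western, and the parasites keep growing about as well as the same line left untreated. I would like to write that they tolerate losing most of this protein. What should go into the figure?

Include the parent you transfected. The insertion can shift expression by itself, so a much weaker band could still represent a wild-type amount.

Show growth and expression for both lines, with and without glucosamine, at matched stages. Because the parent has no HA, use a native antibody, or coding-region RT-qPCR labelled as a proxy for protein. Divide every normalised expression value by the untreated parent's. You can claim that most is lost only if the treated tagged line falls well below half. Without that comparison, report only a reduction relative to the untreated tagged line.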